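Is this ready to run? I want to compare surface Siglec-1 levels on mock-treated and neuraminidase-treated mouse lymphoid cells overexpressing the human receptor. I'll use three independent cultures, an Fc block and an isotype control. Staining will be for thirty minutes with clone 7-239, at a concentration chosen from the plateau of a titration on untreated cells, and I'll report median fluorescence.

Your comparison assumes that one probe sees the same share of its target on two chemically different surfaces. When neighbouring molecules screen a target, that share drops, and a plateau may only mean that the available sites are full. People staining HIV envelope protein meet this when a sugar chain shields an antibody's site and makes a plentiful protein look poorly expressed.

On your mock-treated cells, the screening comes from sialic acids that Siglec-1 binds on the same membrane. Neuraminidase clears them, so as written you would be liable to report an increase in expression that is really an increase in exposure.

You need a second antibody first. Although 7-239 binds in the nanomolar range, its staining rises on desialylation, and it is unknown whether more antibody or longer staining closes the gap. Clone 7D2 blocks ligand too, but changes little, making it your better measure of abundance.

Titrate each on both groups, and keep them in separate tubes. Confirm digestion by reduced MAL-II lectin staining. Then calculate each clone's treated-to-mock ratio from background-subtracted medians, reporting 7D2 as approximate abundance and the additional rise with 7-239 as unmasking.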